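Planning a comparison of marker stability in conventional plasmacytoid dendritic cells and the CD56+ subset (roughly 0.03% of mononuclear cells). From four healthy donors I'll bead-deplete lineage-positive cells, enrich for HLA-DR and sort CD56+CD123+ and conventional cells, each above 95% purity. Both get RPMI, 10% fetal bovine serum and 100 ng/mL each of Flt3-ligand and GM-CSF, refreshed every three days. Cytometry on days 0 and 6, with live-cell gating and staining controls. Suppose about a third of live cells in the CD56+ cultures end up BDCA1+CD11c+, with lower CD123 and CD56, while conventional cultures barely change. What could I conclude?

Let's start with what sorting and culturing relies on. It works best with abundant, well-defined cells that survive well enough for the final population to represent the starting one. Our subset is rare, so we should ask whether a few contaminants could take over.

Suppose all of a 5% impurity were BDCA1+ cells or their precursors. To reach a third, they must go from 1:19 to 1:2, roughly a tenfold advantage. That takes over three doublings, death of about 90% of the intended cells, or some combination. The likeliest contaminants, mature blood myeloid dendritic cells, divide little, and proliferative progenitors should be only a fraction of the impurity. Plasmacytoid cells do die in culture, but these cytokines support their survival. Our conventional cultures also show no takeover, although a different gate can admit different contaminants. Outgrowth is therefore the less likely explanation. Absolute live counts would help us check it, and residual CD123 and CD56 on the BDCA1+ cells would further favour conversion.

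We also rely on the markers identifying one cell type. CD123 is shared by plasmacytoid cells and AXL+ transitional or precursor dendritic cells, which can express CD56 and acquire a myeloid phenotype. Such cells could make up much of our gate even with perfect purity. That leaves the marker change real, but limits what we can call the starting cells. Staining for AXL and SIGLEC6 on day 0 would address it.

We can conclude that the CD56+CD123+ population is less phenotypically stable than conventional plasmacytoid cells in Flt3-ligand and GM-CSF, most likely because some of its cells acquire a BDCA1+CD11c+ myeloid-like phenotype. The one-third figure describes day 6 survivors, so it need not equal the fraction that converted. We would not yet have shown that mature plasmacytoid cells switch lineage, or that this happens in vivo.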